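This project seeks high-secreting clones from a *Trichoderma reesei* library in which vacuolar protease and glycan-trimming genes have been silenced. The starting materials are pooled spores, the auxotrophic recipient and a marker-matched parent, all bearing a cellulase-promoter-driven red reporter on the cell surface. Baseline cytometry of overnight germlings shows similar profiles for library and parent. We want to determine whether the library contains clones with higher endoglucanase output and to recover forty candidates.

**Sampling decision.** Selection will use protoplasts released after about 72 hours of induction. The germling profiles will not count as evidence against the library, because degradation and glycosylation probably constrain production only at high secretory load. Digestion makes older mycelium sortable and leaves adequate fluorescence despite the reporter's surface anchoring.

**Preparation.** Fresh library and parent spores will be grown in parallel in minimal medium containing 2% glucose (24 hours, 28 °C). A one-tenth volume will seed minimal medium containing 2% microcrystalline cellulose (72 hours, 160 rpm). Harvested hyphae will be incubated at 30 °C in osmotically stabilized buffer with lysing enzymes (10 mg/mL) and cellulase (1 mg/mL) until protoplasts are abundant. Suspensions will be filtered and maintained in about 1 M sorbitol.

**Selection rule.** We will proceed if the library's bright tail extends past the parent's. Overlap will trigger a later harvest. Because only about one protoplast in three is expected to recover, 120 of the brightest will be sorted at low pressure into separate wells of minimal medium with 2% glucose and 1 M sorbitol. After 96 hours of gentle shaking at 28 °C, 10 µL from each will go onto potato dextrose agar for sporulation.

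**Endpoint.** Flask endoglucanase activity around induction day five will be expressed per milligram of mycelial protein, as residual cellulose biases dry weight. Fold change will be that value divided by the marker-matched parent's. Using the auxotroph could exaggerate gains. Randomly chosen transformants will be assayed alongside to estimate enrichment, which has not been established for this method.

**Interpretation.** The source of protoplast fluorescence is uncertain, so only enzyme activity will define a hit. The benefit of late sampling could also reflect the inducer or cell form. Comparing early and late protoplasts from the same cellulose culture will test the role of timing.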